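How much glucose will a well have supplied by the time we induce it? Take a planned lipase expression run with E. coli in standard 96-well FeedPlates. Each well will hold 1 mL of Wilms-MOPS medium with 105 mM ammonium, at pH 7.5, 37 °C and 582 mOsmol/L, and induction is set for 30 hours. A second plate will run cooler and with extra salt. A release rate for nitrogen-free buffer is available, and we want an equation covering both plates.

Glucose comes from crystals embedded in silicone, first as a burst and then at a nearly steady rate. Calling the burst m0 and the rate v, the mass per well at time t is

m = v × t + m0.

The rate depends on the liquid. In standard plates with cell-free Wilms-MOPS at pH 7.5 and 37 °C, ammonium above roughly 20 mM cuts measurable delivery by about half. The buffer rate therefore cannot serve as v. Whether less glucose emerges or some becomes invisible to the assay remains open.

To obtain the constants, fill wells with 1 mL of your complete, cell-free medium plus 0.2 g/L sodium azide, which is toxic and prevents growth. Shake at culture temperature and assay three separate wells at each time point across the run. Weigh to find the volume left after evaporation, then multiply it by concentration to get m. Fit and predict only below 13 mg, since release saturates there.

Cooling and higher osmolality both slow standard plates. Let v_i be the rate measured with just one factor changed from your first plate's conditions, which are the reference conditions. That change scales the rate by v_i/v_ref. Treating the changes as independent gives

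m = v_ref × Π(v_i/v_ref) × t + m0,

where Π multiplies the ratios, v_ref = 0.0933 mg/h and m0 = 0.901 mg. Your first plate thus supplies about 3.7 mg by 30 hours. For the second, measure the temperature and salt ratios and insert both.

Errors average under 10% for standard plates in Wilms-type medium, although acidic, ammonium-free media need direct measurement. Keep these ratios and this intercept away from other silicones. “High release ++” has a larger burst and barely responds to ammonium, pH or osmolality in Wilms-MOPS.

Delivery is not proven to equal consumption, so confirm glucose limitation in cultures by near-zero residual glucose and a low oxygen transfer plateau after initial growth. If they fall below pH 6.5, produce ammonium or deplete it below 20 mM, calibrate at both starting and final conditions.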